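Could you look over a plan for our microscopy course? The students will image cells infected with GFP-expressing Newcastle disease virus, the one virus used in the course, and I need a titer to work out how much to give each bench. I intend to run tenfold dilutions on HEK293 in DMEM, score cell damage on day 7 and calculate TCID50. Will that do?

Endpoint titers come from wells that both become infected and show it, which depends on the construct and the culture together. That causes trouble when a GFP reporter stands in for a vaccine: spike-expressing Newcastle disease virus reads lower on HEK293 in DMEM than on Vero in VP-SFM, although the reporter does not. In your course, the GFP virus is itself the thing being measured. It causes strong damage and gives similar titers in both setups by day 7. Run your HEK293 plates as planned and divide the stock using that titer.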